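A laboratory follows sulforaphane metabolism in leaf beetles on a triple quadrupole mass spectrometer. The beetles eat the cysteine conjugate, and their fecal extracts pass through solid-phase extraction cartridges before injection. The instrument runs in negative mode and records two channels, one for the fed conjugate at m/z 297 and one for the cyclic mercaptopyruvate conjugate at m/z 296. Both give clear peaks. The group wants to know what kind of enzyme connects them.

Work backward from the 296 signal. It belongs to a 4-hydroxy ring lacking the cysteine nitrogen, as transamination would predict. But a 4-amino analogue, which keeps that nitrogen, can spontaneously become the same compound during cleanup. The signal may therefore combine excreted product with converted precursor, and it cannot identify the enzyme.

Replacing an amino group with a hydroxyl adds 0.984 Da, so the precursor lies at 296.009 − 0.984 = 295.025, where this instrument is not looking. The procedure follows from that.

1. Add selected ion monitoring at 295 and inject fresh crude extract, with controls from a conjugate-free diet. Look for a peak eluting before the hydroxy form. This step matters most.
2. Measure again after each cleanup step, and reinject the amino fraction over time. Conversion makes 295 fall as 296 rises.
3. To obtain that fraction with less loss, freeze-dry feces, extract with pure water, wash out any co-eluting nitrile with dichloromethane, go directly to preparative HPLC, and freeze-dry.
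4. Since the routes differ in nitrogen retention, feed conjugate made with [¹³C₃,¹⁵N]cysteine. The amino form should gain four daltons and the hydroxy form three. Both land at 299, so separate them by retention time.
5. Check overlaps. The amino form can co-elute with the fed conjugate, and its ³⁴S isotopologue shares that conjugate's nominal mass, 297 unlabeled or 301 labeled.
6. Retained ¹⁵N suggests oxidation to an imine and ring closure, perhaps involving an L-amino acid oxidase. Before cloning, test tissue extracts for oxygen and keto acid dependence, following both products. Pursue aminotransferases if fresh samples and short incubations lack the amino form and turnover requires a keto acid.

Report any oxidation as proposed, and hydroxy amounts as possibly including precursor converted during workup. The evidence covers one beetle species and sulforaphane, no enzyme is identified, and transamination could run in parallel.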